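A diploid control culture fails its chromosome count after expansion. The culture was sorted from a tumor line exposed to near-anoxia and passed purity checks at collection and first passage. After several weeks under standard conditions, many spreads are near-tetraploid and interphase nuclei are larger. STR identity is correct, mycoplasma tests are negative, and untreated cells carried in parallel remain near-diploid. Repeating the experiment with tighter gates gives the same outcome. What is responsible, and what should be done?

Most likely, cells that were truly diploid at sorting doubled their genomes afterward, as a delayed consequence of near-anoxia. Severe hypoxia and reoxygenation cause replication stress and chromosome damage, which can lead to failed cytokinesis or mitotic slippage in later divisions, especially when p53 is defective. A DNA gate cannot detect that predisposition, which explains why tightening it changed nothing.

The main alternative is that a few tetraploid cells escaped the sort and took over. The repeat makes this less likely but does not exclude it, since purity checks can miss a percent or so, and damaged diploids may compete poorly. Hoechst toxicity, if that was your dye, could also contribute unless your untreated cells were stained and sorted too.

I would separate these in one experiment:

- Grow 10 to 20 clones from the diploid gate, verifying single cells by imaging. Mixed diploid and tetraploid populations within clones demonstrate new doubling. Uniformly stable clones alongside a converting bulk culture favor carryover or a rare unstable subset.
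- Stain, sort and clone untreated cells identically. If they convert too, reduce dye exposure and sort at lower pressure.
- Profile DNA at every passage, with doublet exclusion and a parental reference. Watch for a shrinking 2N peak and an emerging 8N peak, since 4N alone includes diploid G2 cells.
- Stain early passages with DAPI and phalloidin. Frequent binucleate cells point toward failed cytokinesis, which live imaging can confirm.

Stop using the expanded culture as a diploid control, and treat results already obtained with it as coming from mixed ploidy, which may have hidden real differences. For future work, make your reference diploids sorted from never-hypoxic cells and carried to the same passage. Sort more cells to shorten expansion, bank at the first passages, and verify every fraction's ploidy on assay day against a preset limit, such as 10% tetraploid spreads among 50 for diploid cultures.

If you need exposed cells that are still diploid, use them early. If long expansion is unavoidable, re-sort shortly before use or use several stable diploid clones. Neither erases the exposure, so keep the never-hypoxic reference. Should the clones confirm delayed doubling, that is a result worth reporting in itself.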